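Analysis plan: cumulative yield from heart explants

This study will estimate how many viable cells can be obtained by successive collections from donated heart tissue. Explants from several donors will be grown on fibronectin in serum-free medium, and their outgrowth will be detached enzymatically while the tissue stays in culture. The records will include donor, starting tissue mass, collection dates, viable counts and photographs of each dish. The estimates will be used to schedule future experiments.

Rationale. We will not treat a falling count as proof of tissue exhaustion. A short TrypLE exposure can leave the dish poorly adhesive, probably through fibronectin loss, and neither rinsing nor defined medium can be expected to repair it. Our default process will therefore replace fibronectin after every collection that is followed by further culture. Because support for this is limited and the effect may depend on equipment, we will include plain refeeding as a control.

Allocation. Each donor's tissue will be divided by mass among recoating, supplemented medium and plain refeeding.

Procedure.

1. We will remove the medium and rinse with saline free of calcium and magnesium.
2. We will apply 1× TrypLE Select at 37°C until the outgrowth detaches, allowing up to about eight minutes.
3. We will dilute, collect and count the cells, then wash away leftover enzyme without disturbing the explants.
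4. Dishes assigned to recoating will receive 10 µg/mL fibronectin in saline, about 5 mL per 100 mm dish, over both surface and tissue for 30 minutes at 37°C. This solution will then be removed.
5. All dishes will receive complete serum-free medium, containing 10 µg/mL fibronectin in the supplemented group, and return to incubation.
6. We will repeat the collection near confluence, harvesting each donor's groups together when the first is ready. We will allow about a week, or as little as two to five days if handling maintains 5% oxygen and 37°C.

Outcomes. For each dish, we will calculate viable cells divided by starting milligrams, and the second count divided by the first. Groups will be compared within donors.

Interpretation. Empty plastic with clumps around the explants will prompt time-lapse imaging. Cells that emerge and then return will support an adhesion failure. Future schedules will use our measured yields and, until those exist, will credit dishes given no new fibronectin with one harvest only.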